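An electrophysiologist would naturally assume that the current removed by gadolinium measures the sodium leak it is meant to block. In cortical neurons bathed in low calcium and magnesium, however, it probably removes an outward current as well, making the inward leak seem smaller.

Capsaicin misleads physiologists similarly. Used to inactivate sensory nerves around a vessel, it also curbs the lining's production of the relaxant nitric oxide, so too much relaxation is labelled neural. Both tools reach further than their interpretation allows.

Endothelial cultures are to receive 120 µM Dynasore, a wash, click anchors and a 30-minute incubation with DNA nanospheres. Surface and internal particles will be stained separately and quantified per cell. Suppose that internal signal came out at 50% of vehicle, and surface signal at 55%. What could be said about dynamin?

Two linked quantities would have moved under one drug. When a supporting process weakens alongside the target, their combined loss overstates the target's contribution. Attachment supports uptake as nitric oxide supports relaxation, so calling half of entry dynamin-dependent would be unjustified.

A fall in both signals should be expected, though the size of the surface decrease is hard to predict. Through an unidentified mechanism, inhibitor pretreatment lowers both binding and uptake here, even with chemical anchoring. With ratios this close, lost binding could explain the decrease. Uptake does not scale proportionally with binding, however, so reduce the sphere dose on vehicle cells until their surface signal also reaches 55%. Infer an entry defect only if they still internalise more than the Dynasore cells.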